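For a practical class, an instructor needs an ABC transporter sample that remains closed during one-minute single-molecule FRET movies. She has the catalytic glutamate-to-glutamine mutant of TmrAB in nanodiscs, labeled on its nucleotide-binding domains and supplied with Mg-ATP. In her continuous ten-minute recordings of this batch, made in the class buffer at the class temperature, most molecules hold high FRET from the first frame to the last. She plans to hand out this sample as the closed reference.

When would such a mutant make a poor reference?

It fails when closure reverses quickly compared with the recording. Some of these mutants reopen as soon as wild type does, despite giving closed structures. With only a structure or histogram in hand, one should measure occupancy and dwell time for both the mutant and vanadate-treated wild type, alongside an untrapped control.

Does that concern apply to her sample?

It does not, because her recordings already follow individual molecules under the class conditions. More than half stay closed for ten minutes, so the closed lifetime exceeds 10/ln 2, or about 14 minutes. Assuming a constant opening rate, the fraction of closed molecules lasting one minute is at least exp(−1/14), or about 93%.

What should she do next?

She should hand out the mutant as planned, with no need for a second trap. Students should keep Mg-ATP in the imaging buffer, record their movies, cut each trace at bleaching, and fit the high-FRET peak to obtain the closed reference value.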